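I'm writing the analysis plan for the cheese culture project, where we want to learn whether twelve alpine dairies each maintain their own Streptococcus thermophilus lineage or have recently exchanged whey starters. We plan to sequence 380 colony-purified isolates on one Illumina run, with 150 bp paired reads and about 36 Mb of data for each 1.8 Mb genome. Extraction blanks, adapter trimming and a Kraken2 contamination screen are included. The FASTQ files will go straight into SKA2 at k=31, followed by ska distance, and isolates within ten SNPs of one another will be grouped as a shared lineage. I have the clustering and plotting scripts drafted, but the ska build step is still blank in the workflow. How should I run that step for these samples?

Your 36 Mb per genome gives 20-fold base coverage, but SKA2 will see less than that. A 150 bp read holds 120 31-mers, which brings you to 16-fold, and trimming and strict quality filtering could plausibly leave 10 to 12. By default, ska build then discards k-mers seen fewer than five times in the reads.

At an effective depth of ten, random sampling alone puts about 3% of true k-mers below that cutoff. But 380 libraries will not pool evenly, and at an effective depth of six the loss is nearly 30%. A SNP is counted only when its split k-mer is retained in both isolates, so two such libraries would be compared over about half their genomes. A pair truly 18 SNPs apart could come out at nine. Weak libraries could thus link separate dairies and look like starter exchange.

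Lowering the cutoff to three retains about 94% of k-mers in each of those libraries, or 88% for the pair. The cost is admitting more errors, but the same wrong base would have to appear three times at good quality, which should be rare at this depth. At two, coincident errors become much more common. Mixed strains are a lesser worry because you purified colonies, and your blanks and Kraken2 screen should catch substantial foreign DNA. Low-level index hopping should seldom supply three copies of a k-mer.

I would make a tab-separated file giving each sample's name and its two trimmed FASTQ paths, then run `ska build -f samples.tsv -k 31 --min-count 3 --min-qual 20 --qual-filter strict --threads 8 -o dairies`. Before clustering, check the per-isolate k-mer counts with `ska nk` and set aside for resequencing any that fall well below the rest, since even three will be too strict for the poorest libraries. The percentages are idealised, but I am fairly confident that three suits your depth better than the default.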